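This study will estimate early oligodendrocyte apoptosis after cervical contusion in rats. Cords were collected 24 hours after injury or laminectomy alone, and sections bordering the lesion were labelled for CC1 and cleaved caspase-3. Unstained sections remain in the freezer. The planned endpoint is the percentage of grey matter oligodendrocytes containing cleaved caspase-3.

A simple double-positive count could record dying neurons as dying oligodendrocytes. In mice, grey matter neurons near a contusion can acquire CC1 labelling within a day, while shams stain normally. That evidence is thin and is not established for rats, so we will check CC1 and NeuN overlap in our injured sections.

Because injury can weaken NeuN, only cells with both CC1 and nuclear SOX10 will enter each rat's endpoint. White matter will be scored separately. Unconfirmed grey matter cells will be reported as unidentified and possibly neuronal.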